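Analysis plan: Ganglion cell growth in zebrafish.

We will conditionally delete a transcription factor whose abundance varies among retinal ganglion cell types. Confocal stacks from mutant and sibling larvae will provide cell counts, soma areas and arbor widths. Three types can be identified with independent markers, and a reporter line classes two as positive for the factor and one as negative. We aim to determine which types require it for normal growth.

The conventional analysis would use the negative type as an unaffected control, which assumes something the reporter cannot establish. In mice, melanopsin cells called Brn3b-negative shrink after embryonic Brn3b deletion. Neither an effect nor its direction is established for our factor, so we will examine expression directly and use two-sided tests.

All three types will be outcomes. We will compare each with the same type in siblings, matching retinal position and treating the larva as the replicate. Any behavior attributed to the negative type will be scored for strength and consistency.

Sibling and mutant tissue will undergo in situ hybridization in a single batch, with signal quantified per marked cell. Mutant cells will define background once deletion has been verified, because incomplete excision would raise that threshold and conceal weak expression.

If most sibling cells of the negative type exceed background, we will reclassify it as low-expressing and delete the factor in that type alone. If only some do, we will treat it as possibly mixed. If none do, we will record expression as undetected and investigate earlier expression or indirect causes for any phenotype.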